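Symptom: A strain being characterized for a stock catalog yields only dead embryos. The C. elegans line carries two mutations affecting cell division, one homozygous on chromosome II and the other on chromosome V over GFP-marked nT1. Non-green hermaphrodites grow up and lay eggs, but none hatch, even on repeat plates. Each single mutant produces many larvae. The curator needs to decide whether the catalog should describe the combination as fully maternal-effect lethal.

Possible cause: The zero may belong to the genotype, or it may depend on the stock the mothers came from. A parental balancer can affect apparent viability in homozygotes that no longer carry it. Certain him-6 double mutants look completely lethal when derived from nT1 but are partly viable when derived from hT2. The cause is unknown, direct evidence is thin, and background differences have not been excluded, so this strain needs its own test. Repeat plates cannot supply one, because their mothers all share the same history.

Action:

1. Rebuild the genotype by another route. This is the step that matters most. Preferably, keep the chromosome V mutation homozygous and place the chromosome II mutation over a balancer that covers it. Alternatively, self unbalanced heterozygotes and genotype each offspring after it has laid. Outcross the mutations at least four times beforehand, and freeze the new stock early.
2. Single first-generation double homozygotes as L4 larvae, since viability may drift in later generations. Divide the eggs that hatch by the eggs laid, and score both single mutants alongside them.
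3. Multiply the single-mutant viabilities to obtain the independent expectation. A value clearly below it but above zero indicates a synthetic reduction in viability.
4. On separate plates, try to grow the double homozygotes without a balancer for several generations, and genotype the survivors. A continuing line rules out complete lethality.
5. Repeat with a second allele to make a background suppressor less likely.

Catalog wording: For now, write that no eggs hatched from homozygotes derived from the nT1 stock and that the balancer may contribute. If the routes disagree, list both and favor the one supported by propagation and a second allele. If the new route also gives nothing, complete lethality is a reasonable description, since some zeros are real.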